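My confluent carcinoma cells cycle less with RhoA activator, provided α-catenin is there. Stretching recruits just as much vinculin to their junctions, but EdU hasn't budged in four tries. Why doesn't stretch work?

My best bet is that stretch supplies an opposing signal. It also loads integrins and can activate focal adhesion kinase (FAK), even with few visible focal adhesions. FAK promotes cycling, which can mask junctional inhibition.

This doesn't hold in every line, so test it. Compare stretched and static cells with vehicle or 10 µM PF-573228, present from two hours before stretch onward. Check that stretch raises phospho-FAK (Tyr925) and the inhibitor prevents this. If stretch now lowers EdU, α-catenin depletion should abolish the drop under the same inhibition. Stretch can also promote cycling through YAP and ERK, so look for more nuclear YAP and try smaller strains or denser sheets.

Next, junctional loading may be too brief. Sheets relax under a held stretch, whereas a RhoA activator keeps generating tension. Compare both treatments at 30 minutes, 4 hours and your endpoint, staining for junctional vinculin and phospho-myosin light chain. If only the stretch response fades, try cyclic stretch, starting around 10% at 0.1 to 0.5 Hz. Read EdU with a one hour pulse at about 24 hours, since cells already in S phase can mask an earlier effect.

Otherwise, vinculin recruitment may simply be insufficient. Losing α-catenin disrupts adhesion and growth signalling broadly, so needing it doesn't prove RhoA acts through junctional tension. Rescue the depleted cells with wild-type α-catenin or a version unable to bind vinculin. If RhoA suppresses EdU with both, vinculin is reporting force without carrying the growth signal.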